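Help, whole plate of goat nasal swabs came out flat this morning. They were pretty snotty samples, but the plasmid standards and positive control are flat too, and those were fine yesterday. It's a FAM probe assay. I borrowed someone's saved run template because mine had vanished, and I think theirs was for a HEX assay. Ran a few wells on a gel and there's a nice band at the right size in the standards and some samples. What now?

The template is almost certainly the culprit, with the software looking at HEX while your probe reported in FAM. The bands show the PCR worked, and snotty samples wouldn't flatten the plasmid standards.

Save a copy of the run file, change the reporter to FAM in the plate setup and reanalyse. Many instruments collect channels you didn't assign, so you may get the whole plate back. Check the passive reference too, setting it to none if your mix has no ROX, and confirm that the template reads during annealing/extension and matches your cycling conditions.

If only HEX was recorded, the Cqs are lost and you'll need a fresh plate from the same extracts. Before binning this one, take a single FAM read of the unopened wells. Positives well above the no-template controls confirm the diagnosis and give you a provisional yes or no, but don't cycle it again for numbers.

If FAM shows nothing either, the probe was probably left out or the wrong one added. Test a standard and a blank with fresh mix and a new probe aliquot before using more sample.

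Set up the repeat away from where you opened those wells, with fresh gloves and different pipettes, because that amplicon can give you false positives. And keep a copy of your rebuilt template off the instrument PC.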